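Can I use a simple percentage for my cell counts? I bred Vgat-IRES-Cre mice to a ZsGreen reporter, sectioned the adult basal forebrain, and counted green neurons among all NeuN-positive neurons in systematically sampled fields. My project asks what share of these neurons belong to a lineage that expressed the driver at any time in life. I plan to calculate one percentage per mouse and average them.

A reporter cross permanently marks Cre expression from any age. That causes trouble when you need adult identity, because Vgat crosses can include most cholinergic neurons here. For patching, you would instead inject adults with about 30 nl of Cre-dependent AAV and wait four weeks, whereas ChAT crosses, once verified by ChAT staining, typically serve as well as virus.

Your question concerns lifetime expression, which is exactly what the cross records. Go ahead and average your percentages. Patterns vary across labs and animals, so check each brain's labeling as you count.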